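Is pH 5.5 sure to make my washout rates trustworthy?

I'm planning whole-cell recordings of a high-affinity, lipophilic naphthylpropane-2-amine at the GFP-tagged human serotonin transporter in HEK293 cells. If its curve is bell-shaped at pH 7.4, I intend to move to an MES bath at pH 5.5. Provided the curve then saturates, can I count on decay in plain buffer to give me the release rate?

No. Acid addresses the small currents and bell-shaped curve you can get at pH 7.4, probably by limiting entry of the uncharged amine. Rebinding continues at pH 5.5, so a well-behaved curve can still come with a tail that falsely suggests slow release.

You need to end the application with blocker. Use a high-potassium pipette solution at pH 7.2, apply roughly 1.5 µM amine, and move directly into 100 µM cocaine at pH 5.5 in under 100 ms. Handle serotonin the same way and compare single-exponential fits. This can close the whole gap between them. Repeat at 15 µM, where some slowing may remain. Even a perfect match tells you only that release from the inward-facing state is at least that fast.

Experience is mixed across labs, so run both substrates at both pH values, with and without the cocaine switch. Keep the acid only if it helps while preserving serotonin's response. If cocaine abolishes the tail, don't publish the buffer decay as an off-rate.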